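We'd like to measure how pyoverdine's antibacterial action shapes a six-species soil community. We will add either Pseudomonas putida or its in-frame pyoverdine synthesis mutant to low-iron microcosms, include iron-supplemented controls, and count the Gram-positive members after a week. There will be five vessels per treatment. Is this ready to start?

Not quite, because you are treating a disabled pathway as one missing product. Whatever else depends on it also goes, and gets counted towards that product's effect. HIV integrase mutants made to lose RNA binding, for example, also lose a host partner, overstating the case for RNA.

Your mutant might lack a separate antimicrobial, possibly through shared machinery, and iron would repress that too. The evidence comes from one strain, but you could credit pyoverdine with another compound's victims.

As designed, you can show only dependence on the pathway. First test HPLC-checked pyoverdine against your Gram-positive members at the levels your strain produces, with solvent and iron-saturated controls. Then see whether different low-iron media give pyoverdine without antagonism. If they do, or the pure compound is weak, fractionate the activity before naming the inhibitor.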